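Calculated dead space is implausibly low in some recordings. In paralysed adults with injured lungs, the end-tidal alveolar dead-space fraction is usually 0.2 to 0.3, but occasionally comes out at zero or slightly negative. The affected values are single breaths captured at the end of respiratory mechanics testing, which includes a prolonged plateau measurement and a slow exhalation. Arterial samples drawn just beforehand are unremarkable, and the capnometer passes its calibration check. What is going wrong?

The manoeuvre is almost certainly raising end-tidal CO2, so you are comparing an unusual breath with blood drawn during ordinary ventilation. During the hold and slow exhalation, CO2 keeps entering the alveoli and their PCO2 climbs towards the mixed venous level. Gas probably also mixes into regions that normally act as dead space, and the long exhalation lets slow, CO2-rich regions empty. Even in injured lungs, a hold of about ten seconds with a long exhalation can close the whole gap. End-tidal CO2 then reaches or slightly exceeds the earlier PaCO2, making (PaCO2 minus PETCO2)/PaCO2 zero or negative. With a PaCO2 of 45, for example, a rise from 34 to 46 takes the fraction from 0.24 to just below zero.

To confirm it, recalculate using the ordinary breaths just before the hold. The fraction should return to 0.2 to 0.3. If those breaths also give low values, check that the gas and capnogram timestamps match and that the blood gas temperature correction is consistent.

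For future recordings, draw the blood before mechanics testing, after 15 to 20 minutes on unchanged settings, and average end-tidal CO2 over the minute around the draw. If you must measure afterwards, wait a few minutes for the trace to regain its baseline.

In the existing data, substitute the pre-hold breaths wherever you have them and otherwise mark the value as missing. Exclude every manoeuvre breath, including those with plausible results, because they carry the same downward bias.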